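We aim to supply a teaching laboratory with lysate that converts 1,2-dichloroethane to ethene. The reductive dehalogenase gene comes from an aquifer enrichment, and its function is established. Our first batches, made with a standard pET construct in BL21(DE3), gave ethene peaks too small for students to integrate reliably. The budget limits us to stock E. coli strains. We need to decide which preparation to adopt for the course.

Design. Our leading candidate will be DH5α carrying the gene under trc, together with high-copy pRSFDuet-btuCEDFB for B12 uptake. Simply scaling up the present cultures could yield mostly inactive protein. We will test the trc construct in DH5α and BL21(DE3), each with the helper, its empty vector or no second plasmid.

Expectations. DH5α may win comfortably even unaided. The helper may add roughly another factor of two in cobalt loading and activity, despite being nominally T7-driven in a host without that polymerase. Neither effect is established for this enzyme, which is why we include the controls.

Preparation. Aerobic cultures in rich medium will get 1 µM hydroxocobalamin at OD600 0.4–0.6. At 0.8–1.0, they will be chilled, purged with nitrogen, given iron and cysteine, and induced overnight at 15 °C with 1 mM IPTG. All subsequent handling will exclude oxygen.

Decision. We will assay independent cultures with titanium(III) citrate and methyl viologen, subtract enzyme-free blanks, and adopt the condition giving the most ethene per amount of cells, whatever its band intensity.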